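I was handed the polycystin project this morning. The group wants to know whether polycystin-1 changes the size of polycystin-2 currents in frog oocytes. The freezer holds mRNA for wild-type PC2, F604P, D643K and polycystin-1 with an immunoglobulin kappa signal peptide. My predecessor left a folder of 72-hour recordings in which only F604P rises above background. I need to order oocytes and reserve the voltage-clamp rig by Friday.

The reservation is my biggest decision, and it should be for seven days after injection. Wild-type PC2 can be undetectable at days 3–5 even with 90 ng, yet measurable by itself at day 7. Those old files may simply have been recorded too soon.

Building on F604P is tempting, but I could get the sign wrong. This polycystin-1 construct can roughly double wild-type current while lowering the mutant's inward current. Here is what I will do instead.

1. I will inject 90 ng of wild-type mRNA, as 50 nL at 1.8 µg/µL, and keep that dose in the polycystin-1 group. Any F604P comparison gets 30 ng, since 60 ng can kill most cells.
2. I will keep plenty of spares and water controls in ND96 with antibiotic at 16–18 °C, a conventional choice that has not been validated for this purpose.
3. In my first batch, I will try 30, 60, 90 and 120 ng on days 5 and 7, then choose a condition with healthy cells and current clearly above controls. The timing comes from a single laboratory that shook its oocytes continuously, so it needs checking here.
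4. I will record in buffered 100 mM NaCl without added calcium, which would reduce the current. From −50 mV, I will apply 400 ms steps from −100 to +100 mV in 20 mV increments and read the end of each.
5. Old oocytes can leak, so my key identity check is D643K at 1:1. It should suppress wild-type current and leave background unchanged on its own.
6. I will also look for slight outward rectification on scaled overlays with controls, larger inward current in 100 mM KCl, and extracellular tag staining in unpermeabilized cells. Permeability should run K⁺ > Na⁺ > Ca²⁺ > NMDG⁺, with 10 µM T16A(inh)-A01 partly blocking chloride current.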